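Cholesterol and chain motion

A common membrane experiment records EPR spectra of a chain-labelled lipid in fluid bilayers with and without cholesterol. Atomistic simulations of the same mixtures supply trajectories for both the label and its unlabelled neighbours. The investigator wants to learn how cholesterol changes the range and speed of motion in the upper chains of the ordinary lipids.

Determine range and speed separately. In simulated fluid DPPC, cholesterol strongly orders the upper chain while barely changing its correlation time. The nitroxide slows roughly twofold, whereas a cone model with fixed diffusion predicts faster relaxation, so neither describes the host.

Define unit axes u from the cross products of the label's N–C bonds and the matching carbon's C–H bonds. For each, fit ⟨P2(u(0)·u(t))⟩ to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Report order S and time wτ1 + (1 − w)τ2. Findings vary among laboratories, so test this pattern in your bilayer.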